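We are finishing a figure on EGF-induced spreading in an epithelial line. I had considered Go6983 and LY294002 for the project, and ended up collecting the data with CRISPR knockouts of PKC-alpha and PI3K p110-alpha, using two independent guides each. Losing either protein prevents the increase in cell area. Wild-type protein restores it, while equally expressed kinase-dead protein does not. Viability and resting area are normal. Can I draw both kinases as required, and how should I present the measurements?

Yes, draw both as required for EGF-induced spreading in this line.

Two apparent kinase requirements can be misleading when each rests on a single drug and the drugs share another target. Go6983 and LY294002, for instance, both reportedly affect L-type calcium channels. Your measurements came from knockouts, however, so neither compound could have produced them. Independent guides and rescue already tie each defect to its gene, and failed kinase-dead rescue supports a need for catalytic activity. There is no reason to add channel blockers or an inhibitor panel.

Proceed with the ordinary analysis. Calculate the change in area after EGF for each cell, then average within each independent experiment. Plot those averages for control, knockout, wild-type rescue and kinase-dead rescue, keeping the guides separate. Report differences with confidence intervals, using experiments as the replicates, and show the expression blots alongside.

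In the diagram, connect each kinase to spreading. Leave their order unspecified, since showing that both are necessary does not tell you whether they act in sequence or in parallel.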